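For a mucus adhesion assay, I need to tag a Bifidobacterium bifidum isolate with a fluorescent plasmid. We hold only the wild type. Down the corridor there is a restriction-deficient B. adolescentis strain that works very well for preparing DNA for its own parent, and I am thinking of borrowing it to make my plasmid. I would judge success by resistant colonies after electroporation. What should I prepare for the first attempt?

That donor is matched to its own parent, and my isolate is not its parent. Borrowed donors can lose transformants: B. longum DSM 20219 takes unmethylated plasmid better than plasmid from another strain of its own species. With no restriction-deficient derivative of my isolate, I will start from JM110 DNA. Before adopting the borrowed strain, I will compare its prep with JM110 and ordinary E. coli preps, using equal gel-checked amounts, one cell batch, triplicates and a no-DNA control. A clear winner becomes my source, and a tie means I use the easiest.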